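**Tracing cells in tissue**

A hasty reader would call neutrophils irrelevant to an oxidation-sensitive implant's breakdown, since removing nearly all of them barely slows it. Yet disabling oxidant production in these and related immune cells essentially stops it. Possibly the few survivors suffice.

Similarly, DNA electroporated from an adult mouse's brain ventricle labels almost none of the stem cells that grow into spheres in culture, probably because it mainly enters the cavity's lining. Both tools miss cells they supposedly cover.

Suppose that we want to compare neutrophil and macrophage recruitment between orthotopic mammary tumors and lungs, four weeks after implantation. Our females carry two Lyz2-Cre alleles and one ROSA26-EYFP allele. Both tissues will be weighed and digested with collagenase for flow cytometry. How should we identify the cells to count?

A genetic label can likewise skip cells, which then go uncounted. Here, counting by EYFP could make tumors seem poor recruiters. Despite homozygous Cre, labeling can fall to roughly 20% of tumor neutrophils and half of tumor macrophages, while lung neutrophils fare better. The cause is unknown and laboratories differ, so measure it.

1. Identify and count each population by surface markers.
2. Score its EYFP-positive fraction at four weeks against a Cre-negative tumor-bearing control.
3. Do this for tumor, lung and blood from the same animals.
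4. Look for nearly complete alveolar macrophage labeling to confirm that driver and reporter work.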